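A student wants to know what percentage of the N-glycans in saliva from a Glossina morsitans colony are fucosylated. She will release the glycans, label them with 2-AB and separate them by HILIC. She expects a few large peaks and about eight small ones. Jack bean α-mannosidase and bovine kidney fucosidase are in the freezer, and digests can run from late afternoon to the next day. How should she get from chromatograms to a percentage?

Each glycan carries one fluorescent label, so peak area tracks its amount. The quantity she wants is:

Percent fucosylated = 100 × (summed area of fucose-containing peaks) / (total glycan peak area).

Both areas come from the undigested profile. The hard part is deciding which peaks belong in the numerator.

It is tempting to include everything that survives mannosidase but vanishes when fucosidase is added too. However, terminal GlcNAc protects its arm from mannosidase, and minor fucose-free tsetse glycans with this cap partly survive that enzyme yet disappear in the combined overnight digest. Trace β-N-acetylglucosaminidase in the fucosidase probably uncaps them, although more complete mannose trimming could also move them. Either way, counting lost peaks inflates the numerator. She needs separate evidence about the cap and the fucose, which leads to these steps.

1. Divide the labelled pool, saving undigested material for HILIC and mass spectrometry.
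2. Run the mannosidase and combined digests, and list peaks lost only in the latter as candidates.
3. Obtain Streptococcus pneumoniae β-N-acetylglucosaminidase and use it alone on another aliquot, in a 10 μL reaction in 50 mM sodium acetate at 37°C for 16 hours.
4. Profile that aliquot next to an undigested control. A candidate that disappears has terminal GlcNAc.
5. Determine each candidate's composition from the mass of the undigested glycan, allowing for the label. Fucose contributes 146 Da and GlcNAc contributes 203 Da. This step matters most, because finding a GlcNAc cap does not exclude fucose elsewhere in the molecule.
6. Sort the peaks. Those that resist glucosaminidase, vanish with mannosidase alone and have matching masses are oligomannose. Those with fucose confirmed by MS/MS of undigested material are fucosylated regardless of the digests.

She should then calculate the percentage with all glycan peaks in the denominator and only those whose compositions include fucose in the numerator.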